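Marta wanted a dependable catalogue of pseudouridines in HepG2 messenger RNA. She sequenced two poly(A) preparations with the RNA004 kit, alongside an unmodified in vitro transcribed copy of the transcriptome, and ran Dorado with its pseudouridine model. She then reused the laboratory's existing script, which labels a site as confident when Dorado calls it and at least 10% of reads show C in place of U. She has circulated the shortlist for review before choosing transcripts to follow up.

The script applies a 10% mismatch requirement to RNA004 reads. That requirement suited RNA002, but the newer basecalling often reads pseudouridine as U. Even a fully modified position can show only a few percent C, so Marta's shortlist probably omits good sites.

She should return to the unfiltered calls and remove the requirement. C reads should also stay out of the modified count, since variants and mismapping produce them too.

After excluding genomic variants, she should retain positions with at least 20 valid reads, meaning reads that match the reference and are classified as modified or canonical. Her unmodified library, run with identical model and thresholds, supplies a false-positive rate for the 9-mer centred on each position. The score is modified reads divided by valid reads, minus that rate. Sites reaching 20% are kept and ranked by score.

The label "confident" belongs only on passing sites with independent support, such as chemical mapping in HepG2. Synthetic evidence covers few contexts and other laboratories report mixed results, so she should test her chosen sites with matched modified and unmodified oligonucleotides.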